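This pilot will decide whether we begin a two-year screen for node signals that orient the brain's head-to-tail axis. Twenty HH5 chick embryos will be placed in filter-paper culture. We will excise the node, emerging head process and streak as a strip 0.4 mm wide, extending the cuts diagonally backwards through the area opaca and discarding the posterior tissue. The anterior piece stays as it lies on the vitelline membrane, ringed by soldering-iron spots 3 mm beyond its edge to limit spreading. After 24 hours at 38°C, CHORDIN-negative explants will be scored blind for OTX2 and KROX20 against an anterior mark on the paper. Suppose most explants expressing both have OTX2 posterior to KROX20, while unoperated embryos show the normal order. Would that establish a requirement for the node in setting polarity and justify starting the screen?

Your stain tells you where two transcripts lie relative to a mark on the paper, so a reversed result could mean either that cells changed identity or that correctly patterned cells changed position.

Could the identities be misleading? OTX2 is also expressed outside the neural plate, but a coherent domain beside KROX20 stripes would be reasonable evidence of brain pattern. A regenerated node could impose a new axis, but excluding CHORDIN-positive explants largely deals with that. Heat injury seems unlikely to repattern tissue 3 mm away, and blind scoring handles observer bias.

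Movement is harder to dismiss. The blastoderm grips the vitelline membrane mainly at its outer edge, which crawls outwards and keeps the sheet under tension. You are removing the posterior part of that ring and opening the midline, leaving free cut edges and unbalanced traction. The burns lie beyond the tissue, so they limit spreading without pinning it in place. Over 24 hours the piece could turn or fold, or its posterior flanks could swing forwards and carry prospective hindbrain past the forebrain. Because every explant has the same cut, such distortion could be quite reproducible. I cannot say it will happen, but your paper mark would not detect it, and unoperated embryos, with their attachment intact, do not control for it.

The biology adds to my doubt. Anterior neural identity is already being specified by HH5, and losing an orienting cue would more naturally leave polarity unchanged or disordered than consistently inverted. You are also removing the head process and streak, so even a true reversal would not single out the node.

I am confident this outcome would not establish the requirement, so hold the screen. Repeat the pilot with different dyes marking prospective forebrain and hindbrain, imaging them through culture and just before staining. Only if originally anterior cells express KROX20 and originally posterior cells express OTX2 should you treat polarity as reversed.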